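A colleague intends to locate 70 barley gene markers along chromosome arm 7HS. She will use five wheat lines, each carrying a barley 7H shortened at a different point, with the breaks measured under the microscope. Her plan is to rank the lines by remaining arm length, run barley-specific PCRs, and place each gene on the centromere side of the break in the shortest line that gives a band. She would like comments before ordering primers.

The plan takes the microscope ranking on trust, and I would test that first. PCR reports whether a sequence is in the plant, wherever it sits. In bread wheat, 1AL6 is nominally shorter than 1AL3 (0.56 against 0.61), yet it retains some distal markers that 1AL3 lacks, so that arm is binned with 1AL1 and 1AL3. Whether barley stocks have similar faults is unproven, but one such line would pull distal genes toward the centromere under her rule.

She should begin with about ten 7HS markers of known linkage position, covering the arm and favouring its distal part. The controls should be wheat carrying intact 7H, wheat without it, and a wheat amplicon to confirm DNA quality. Each supposedly shorter line must lack everything missing from the longer ones.

If that holds, her rule stands. A reversal would not reveal which line is wrong, so she should leave the affected genes unresolved until other lines or linkage data place them. I recommend running this small panel first and defining bins only with lines that nest.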